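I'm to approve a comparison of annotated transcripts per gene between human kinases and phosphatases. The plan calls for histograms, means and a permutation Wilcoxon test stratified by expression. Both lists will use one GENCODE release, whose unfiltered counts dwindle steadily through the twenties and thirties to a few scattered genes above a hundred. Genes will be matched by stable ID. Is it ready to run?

Highly expressed genes tend to be more thoroughly annotated, but the test already stratifies by expression.

I do pause over treating a database's tallies as exact. If its makers keep only a fixed number of entries, the top count conceals larger ones, and differences between groups usually shrink. That is probably why Ensembl's Atlantic salmon annotation, release 112, ends at ten transcripts per gene, and there I'd read ten as "ten or more" and handle those genes separately.

Such a limit cuts the distribution off, however, and this one tapers all the way out to isolated high values. There is no shared maximum under which a block of larger counts could be hiding.

The plan can go ahead. I'll keep every gene, plot the full range, calculate ordinary means and run the test once, reporting the result as a comparison of annotated transcripts.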